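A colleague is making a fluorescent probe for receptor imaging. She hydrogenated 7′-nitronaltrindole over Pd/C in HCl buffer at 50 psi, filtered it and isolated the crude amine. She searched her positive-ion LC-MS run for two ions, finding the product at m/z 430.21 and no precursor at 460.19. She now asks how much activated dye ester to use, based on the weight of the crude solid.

The dye calculation should wait, because searching for two ions does not show that the solid is a single amine. Hydrogenation in HCl buffer can also give a monochlorinated amine, probably substituted on the phenol ring. This is easily overlooked because Pd/C and hydrogen often remove aryl chlorine. The byproduct can couple too, leaving her with a second fluorescent compound whose binding may differ.

She should reopen the run and extract m/z 464.17 and 466.17. Chlorination is indicated if they elute together at about 3:1, normally apart from the target. She should also check for over-reduced material (+2) and hydroxylamine (+16). The evidence for chlorination is only qualitative, so she must estimate its level from her own chromatogram.

If it is present, she should remove it, for example by preparative HPLC, and calculate the dye charge from the purified amine. If the crude proves clean, she can proceed. For later batches, hydrogenating the free base with acetic acid in place of HCl removes the chlorine source.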